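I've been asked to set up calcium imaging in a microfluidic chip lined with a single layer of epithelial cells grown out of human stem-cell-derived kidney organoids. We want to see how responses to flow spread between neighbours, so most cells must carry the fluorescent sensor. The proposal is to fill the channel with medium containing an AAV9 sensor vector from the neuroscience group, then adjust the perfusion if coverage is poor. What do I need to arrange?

The vector needs attention before the pump does. These cells are already exposed to the medium, and on organoid-derived kidney monolayers AAV9 labels almost nothing. AAV2 reaches roughly one cell in ten, whereas AAV6 at the same dose reaches nearly all within three days. I could spend weeks tuning the flow and still have no adjacent labelled cells.

So AAV6 is my starting choice. Our differentiation protocol and the chip might shift things, and I want to see it work here before buying much. I'll give a few channels AAV6-GFP and a few AAV9 with the matching cassette, both at 100,000 vector genomes per cell. That is a workable dose, which I may be able to refine later. Untreated channels will give me the background. I'll count green cells against total nuclei at 72 hours and about a week, and check that the layer stays healthy. With the sensor itself, I'll need to confirm actual calcium responses.

I'm ordering the two GFP aliquots today, and will have the sensor packaged in AAV6 if it clearly wins.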